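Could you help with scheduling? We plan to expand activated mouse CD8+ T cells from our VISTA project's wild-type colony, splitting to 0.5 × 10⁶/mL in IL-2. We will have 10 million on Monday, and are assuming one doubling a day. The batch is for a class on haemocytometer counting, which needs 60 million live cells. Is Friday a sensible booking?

Repeated splitting favours growth, but can change what cells display, so the schedule depends on what they must still be able to do at the end. In your VISTA experiments this matters: under about 3 × 10⁶/mL, these blasts lose surface VISTA within 24 hours, while dense ones keep it for at least 72. An antibody could then seem inactive simply for lack of a target.

The class, however, needs only live cells to count, and ordinary densities are suitable when expansion is the whole aim. At your assumed rate you would have 80 million on Thursday and 160 million on Friday, which leaves room for slower growth. Book Friday, count daily, and keep splitting to 0.5 × 10⁶/mL with fresh IL-2 as planned.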